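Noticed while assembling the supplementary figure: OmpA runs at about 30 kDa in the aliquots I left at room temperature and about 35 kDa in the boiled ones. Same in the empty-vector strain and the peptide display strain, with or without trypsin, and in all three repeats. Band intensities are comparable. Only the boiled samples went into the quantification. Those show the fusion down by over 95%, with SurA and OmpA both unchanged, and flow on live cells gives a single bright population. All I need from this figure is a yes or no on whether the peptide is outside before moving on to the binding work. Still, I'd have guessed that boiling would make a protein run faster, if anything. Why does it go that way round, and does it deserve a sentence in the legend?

This is OmpA's normal heat modifiability. Its beta barrel stays folded in SDS at room temperature, and that compact form runs at about 30 kDa. Boiling unfolds it, so it moves more slowly, near its true 35 kDa. Your guess holds for proteins where heat breaks up oligomers.

Quantifying the boiled samples was right. With the fusion down over 95%, both controls unchanged and a single bright population by flow, the answer is yes, the peptide is outside, so go ahead with the binding work.

If the unboiled lanes appear in the figure, add: "OmpA migrates at about 30 kDa (folded) in unheated samples and 35 kDa (unfolded) after boiling, reflecting its known heat modifiability." Otherwise, just say that samples were boiled.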